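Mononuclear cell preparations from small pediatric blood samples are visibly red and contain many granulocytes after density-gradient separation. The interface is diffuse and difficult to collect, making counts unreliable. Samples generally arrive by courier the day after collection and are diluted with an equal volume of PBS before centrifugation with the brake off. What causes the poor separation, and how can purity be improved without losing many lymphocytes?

The likeliest cause is the overnight delay. As blood ages, granulocytes become activated and less dense, so they settle with the mononuclear cells, and red cells separate less cleanly. Chilling in transit or cold gradient medium makes this worse. Young infants and children with microcytosis can also have light or nucleated red cells that stay at the interface. To check, split a healthy donor sample and process half fresh and half the next day. If both separate poorly, look at your medium and centrifuge settings.

Same-day processing is the best fix. Failing that, ship in insulated packaging at 18 to 25°C and add a granulocyte depletion cocktail, such as RosetteSep, before the gradient. It links granulocytes to red cells so they pellet together. If you only need lymphocytes or T cells, use the corresponding enrichment cocktail instead.

Bring everything to room temperature and dilute the blood with two volumes of PBS containing 2% serum, or as the cocktail instructions specify. Layer 6 to 9 mL over 3 to 4 mL of 1.077 g/mL medium in a 15 mL tube, where the band is easier to see. Spin at 400 g for 30 minutes without the brake, or at the kit's recommended speed. Collect the whole diffuse band to protect yield, and wash in at least three volumes at 400 g for ten minutes.

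If the pellet is still red, lyse once with ammonium chloride for three to five minutes. Remaining granulocytes can be removed with CD15 beads, ideally before freezing, because they die and cause clumping. Avoid a second gradient, which costs too many cells. For flow phenotyping alone, stain whole blood and skip separation.

Count with acridine orange and propidium iodide, which ignore mature red cells. Granulocytes and nucleated red cells still register, so use CD45, side scatter and counting beads when you need a true lymphocyte count. Comparing that with the original blood count gives your recovery.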